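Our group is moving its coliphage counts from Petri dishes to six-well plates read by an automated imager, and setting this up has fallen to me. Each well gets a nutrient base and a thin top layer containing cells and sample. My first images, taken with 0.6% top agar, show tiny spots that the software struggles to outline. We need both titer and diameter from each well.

Most people would reach for dilute agarose to get a clearer image. Yet against equally dilute agar, it can lose counts and at least halve plaque width. Tuning the software alone is also insufficient, since 0.6% agar can depress titers severalfold. I will try 0.3% bacteriological agar, flanked by 0.2% and 0.5%, with identical inocula, volumes and incubation, and look for where counts stop rising. There I will pick the softest stable layer with separate plaques. Evidence for thin layers is lacking, so I will check in the wells themselves.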